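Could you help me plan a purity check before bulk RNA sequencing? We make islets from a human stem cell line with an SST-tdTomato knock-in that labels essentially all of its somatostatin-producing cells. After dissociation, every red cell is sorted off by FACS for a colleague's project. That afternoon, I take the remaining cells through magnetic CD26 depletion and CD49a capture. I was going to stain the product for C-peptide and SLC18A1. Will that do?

Pairing C-peptide with SLC18A1 is a usual check, and its weakness is that it cannot identify δ cells. That matters when whole dissociated islets enter this sort, because δ cells can be captured with β cells, and somatostatin is then the better second stain. Experience varies between labs, so check that way if you ever load the whole suspension.

Your somatostatin-producing cells, however, go to your colleague before the beads are added. There is essentially no δ population left to capture, so keep your panel.

1. Plate an aliquot sparsely and stain for C-peptide and SLC18A1, with DAPI.
2. Score several hundred cells from each preparation as positive for one marker, both or neither.
3. Divide by all DAPI+ cells. Report the C-peptide-only fraction as estimated β purity and the SLC18A1-only fraction as enterochromaffin carryover.
4. Attach a 95% counting margin of 1.96 × √(p(1−p)/n), where p is the fraction and n is the number scored.
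5. If many cells lack both markers, stain a second aliquot for glucagon.

Once the purity meets your needs, go ahead with sequencing.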